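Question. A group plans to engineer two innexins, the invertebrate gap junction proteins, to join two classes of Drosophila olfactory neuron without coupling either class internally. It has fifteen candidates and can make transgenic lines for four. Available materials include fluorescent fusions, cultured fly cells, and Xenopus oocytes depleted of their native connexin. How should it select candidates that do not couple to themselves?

Model answer. Background from the oocyte's own channels is the familiar concern, but depletion already addresses it.

What remains is the possibility of selecting in one species for performance in another. Whether two proteins interact can depend on the cell around them, so even a real signal in a surrogate may be absent at the destination. Here, excluding every innexin that self-couples in frog oocytes might remove candidates that would be selective in flies.

There is a narrow precedent. An engineered connexin can self-couple in oocytes yet show no detectable self-coupling in mammalian cells, which is why mammalian tests should govern redesign for mammalian use. The cause is unknown and innexins are a different family, so here this is only a suspicion.

The group should let fly cells decide, and include its oocyte positives in the test. It should first establish that untransfected cells have little coupling and that each candidate reaches the membrane. It should then record self, partner and untransfected pairings by dual patch clamp, starting with about ten of each. Transgenic lines should be made for pairs that conduct only in the mixed condition. Finally, each variant should be expressed alone in both neuron classes, where it should leave physiology like that of untreated flies.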